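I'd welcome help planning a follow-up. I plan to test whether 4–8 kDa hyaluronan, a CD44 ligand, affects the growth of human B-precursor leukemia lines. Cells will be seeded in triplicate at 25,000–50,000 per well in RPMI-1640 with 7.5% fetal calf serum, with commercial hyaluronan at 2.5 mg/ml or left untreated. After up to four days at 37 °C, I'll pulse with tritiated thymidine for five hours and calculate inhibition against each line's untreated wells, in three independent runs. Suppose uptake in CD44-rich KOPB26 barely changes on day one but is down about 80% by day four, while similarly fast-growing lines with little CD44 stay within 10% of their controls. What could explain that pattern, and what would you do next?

Let's start with whether the assay suits these cells. Thymidine pulsing became standard on proliferating lymphocytes, and it relies on cells that have free access to the label, transport and phosphorylate it, and leave their DNA on a filter. Suspension B-precursor lines fit well, and comparing each with its own control cancels baseline differences in thymidine salvage.

Next, could 2.5 mg/ml hyaluronan simply harm cells or obstruct the assay? We have roughly 0.3–0.6 mM of short chains, which add little viscosity and only several milliosmoles, counterions included, to a medium near 290. A general toxin or assay artifact strong enough to remove 80% of the signal should also hit the other fast-growing lines, yet they stay within 10%. Direct interference should also show on day one. So nonspecific suppression is a poor explanation.

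That leaves us with a selective response that builds over days. Cells could be arresting, cycling more slowly or dying, and uptake per well cannot separate these. A fivefold deficit needs only about 2.3 lost doublings. KOPB26 also differs from the other lines in more than CD44, so we still have to establish the receptor's role.

Our likeliest reading is delayed, CD44-dependent growth inhibition or death. We would next knock out CD44 in KOPB26 and restore it, expecting sensitivity to disappear and return. An antibody that blocks hyaluronan binding, with isotype and antibody-only controls, offers a quicker first look. Alongside, we would run a dose series and take daily viable counts, annexin V/propidium iodide staining and EdU with DNA content, concentrating on days two to four. Fewer S-phase cells with intact viability would indicate arrest, while falling live counts and rising dye uptake would indicate death.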